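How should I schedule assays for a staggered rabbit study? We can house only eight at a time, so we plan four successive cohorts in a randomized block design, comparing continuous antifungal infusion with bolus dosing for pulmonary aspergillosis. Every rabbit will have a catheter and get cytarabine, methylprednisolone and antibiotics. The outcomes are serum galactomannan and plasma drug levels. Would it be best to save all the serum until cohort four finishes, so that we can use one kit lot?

Save the follow-up sera, but run each cohort's baselines immediately. With that preparation, some rabbits show an index above 3 before infection that never changes, making their response unusable. The case for this is anecdotal, but losses of up to a third or so would badly deplete blocks of eight, and you would learn of them months late.

Test each delivery and repeat its positives, then test again after preparation. These look like false positives, but where they come from is still unknown, so a clean arrival result isn't enough. Drop animals above 3 and recheck weaker positives before randomizing.

When a rabbit is positive from delivery onward, investigate the supplier and feed and try a screened replacement, with no guarantee that this preserves your sample size. When one converts, test drugs and fluids and review feed before preparing another.

For any caught after infection, retain drug levels and exclude galactomannan. Subtracting the starting value would mimic complete suppression. Start each block only with rabbits whose baselines you have read as negative.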